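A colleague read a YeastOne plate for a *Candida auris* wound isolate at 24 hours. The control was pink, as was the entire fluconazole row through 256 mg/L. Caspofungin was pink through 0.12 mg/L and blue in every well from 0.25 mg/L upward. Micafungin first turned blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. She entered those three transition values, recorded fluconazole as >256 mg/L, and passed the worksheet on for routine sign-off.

Her readings are correct and can be signed off.

The pattern that needs special handling in *C. auris* is a caspofungin row that stays pink throughout. The dye responds to metabolism, so inhibited wild-type cells can make that row look just like a resistant mutant's. Such a row is examined with a magnifying mirror and read at about 50% less growth than the control, regardless of color. On this plate, caspofungin turns blue, and the all-pink row belongs to fluconazole. The ordinary procedure therefore applies.

1. **Confirm that the plate is readable.** The drug-free control was pink at 24 hours, showing enough activity for the other wells to be interpreted.

2. **Read caspofungin at the first purple or blue well.** That gives 0.25 mg/L, as she recorded. Any pink wells reappearing at higher concentrations would have been ignored, but there were none. She has no reason to estimate growth in this row.

3. **Read fluconazole by color.** No well changed, so >256 mg/L is right and indicates resistance under the tentative CDC breakpoint. The caspofungin exception does not extend to this drug. Reading fluconazole by growth would risk making a resistant isolate look susceptible.

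4. **Read the other echinocandins by color.** Micafungin is 0.06 mg/L and anidulafungin is 0.12 mg/L. These need checking because caspofungin alone should never decide echinocandin resistance.

5. **Decide whether follow-up is needed.** A micafungin or anidulafungin MIC above 0.25 mg/L would prompt *FKS1* sequencing or confirmatory testing. Neither reaches that level. The threshold has limited evidence behind it and serves only as a screen, which a laboratory can check against its own sequenced isolates, but nothing on this plate raises suspicion.

6. **Release the results as entered.** All four are standard color readings, and no repeat plate or alternative endpoint is required.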